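# A Drd1-Cre knockout can also lose its target mRNA in D2 neurons

In the adult mouse accumbens shell, deleting floxed Sulf1 with the GENSAT Drd1-Cre line (MGI 4358480) drops its mRNA signal below the scoring threshold in most D2 neurons as well as most targeted D1 neurons. Assuming that D2 cells are spared would overestimate the remaining expression, make them a false normal reference, and risk wrongly attributing a phenotype to D1 cells alone.

Before making a D1-specific claim, check both populations.

1. Co-label the deleted exons, Drd1 and Drd2 by in situ hybridization in conditional, Cre-negative and germline-null mice, three each. Process together and score blind. If controls and nulls overlap, improve the assay.

2. If D1 signal matches nulls and D2 signal matches controls, consider the knockout selective there. If both fall, withhold a D1-only claim.

3. To distinguish deletion from downregulation, quantify excision in sorted D2-only cells, expecting a little from D1 contamination. Check tail DNA for germline deletion.

Set thresholds from control and null tissue, and do not expect zero background. With a weak probe that overhangs retained exons and one dot counted as positive, about a fifth of null cells can score positive. Compare dots per cell too, because a one-dot rule can hide partial loss.

One possible explanation for the D2 loss is that Cre acts during development, permanently deleting the gene in future D2 neurons. Another is that D2 cells keep the gene but turn down its expression after D1 cells lose it. Neither is established.

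If excision is widespread in D2 cells without germline deletion, the first thing to try is deletion restricted to adult D1 neurons. This is not an established fix, so validate it the same way. If D2 DNA is largely intact, changing the driver or timing may not preserve D2 expression.

The effect is known for this allele and line, with one weak mRNA probe, in the adult male shell. Whether it extends to protein, females, or other genes, lines or regions is not established. Do not treat these mice as double knockouts: they retain the inhibitory avoidance learning that Drd2-Cre deletion impairs.

The usual expectation of selective loss holds for Drd2-Cre with the same allele in the shell, where D1 cells score positive as often as in controls.

If you claim only that the gene is needed for a behavior, you need not show that D2 cells are spared. If you claim that its loss from D1 neurons alone is responsible, first show that D2 neurons keep their expression.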